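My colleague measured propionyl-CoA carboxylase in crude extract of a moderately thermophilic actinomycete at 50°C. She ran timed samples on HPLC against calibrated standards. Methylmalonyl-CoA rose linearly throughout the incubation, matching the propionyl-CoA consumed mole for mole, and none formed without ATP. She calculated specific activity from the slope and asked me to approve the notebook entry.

A thioester peak counts only the product still attached to CoA. When hot extract hydrolyzes that product quickly, the peak levels off or never appears, and the first thing to seek is [¹³C]methylmalonate made from [¹³C]bicarbonate. Here, though, the substrate consumed is fully accounted for by steadily accumulating methylmalonyl-CoA. No meaningful share is escaping as free acid, so an isotope experiment is unnecessary. Dividing her slope, in micromoles per minute, by the milligrams of protein in the reaction gives the right specific activity. I would approve the entry as written.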